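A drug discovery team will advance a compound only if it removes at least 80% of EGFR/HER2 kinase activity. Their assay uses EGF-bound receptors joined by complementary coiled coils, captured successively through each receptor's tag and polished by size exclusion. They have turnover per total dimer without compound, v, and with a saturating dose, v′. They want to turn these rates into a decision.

Begin with what generates the signal. Ligand-bound EGFR strongly favours its own homodimer, which can survive these purification steps in amounts rivalling the heterodimer.

Let f be the heterodimer fraction, with homodimers making up the rest. An average dimer contains 2 − f copies of EGFR and f of HER2. Their molar ratio is therefore R = (2 − f)/f, giving f = 2/(R + 1).

If heterodimers and homodimers turn over independently at rates h and a, then v = fh + (1 − f)a. Provided the compound leaves composition unchanged, v′ = fh′ + (1 − f)a′. The surviving heterodimer activity is thus

h′/h = [v′ − (1 − f)a′]/[v − (1 − f)a].

Using v′/v could reject a perfect heterodimer-selective inhibitor, because equally abundant, equally active homodimers would leave half the signal standing.

So measure R by quantitative mass spectrometry, measure a and a′ on EGFR homodimers under identical conditions, and compare h′/h with 0.2, propagating errors.

These assumptions need testing. Repeat with EGFR's dimerization arm replaced by a flexible linker, which disrupts homodimers but preserves HER2 pairing and phosphorylation. Recheck composition, since that variant is unproven in turnover assays.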